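An algal oil droplet wears a coat made largely of one protein. Yet in crude droplet preparations, that protein can look no more enriched than in control fractions, possibly because contaminants dilute it and shed coat enters the controls. Insist on enrichment, and you discard an abundant, genuine component.

So failing a sensible test needn't mean that a candidate is rare or unimportant. Now take that into a dairy.

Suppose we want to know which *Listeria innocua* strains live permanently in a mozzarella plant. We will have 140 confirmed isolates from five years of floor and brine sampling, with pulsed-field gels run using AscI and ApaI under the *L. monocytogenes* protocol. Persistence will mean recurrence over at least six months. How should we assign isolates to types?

You'll be tempted to require both patterns, making one test a condition of being counted. Whenever some real cases inherently lack the tested property, they vanish together. ApaI digestion is our enrichment test, and a resident clone could be our coat protein. We would underestimate persistence and overstate diversity.

It happens that whole *L. innocua* clones, even dominant residents, cut well with AscI and are untypeable with ApaI. Methylation might explain it, but that's untested. So cluster every acceptable AscI pattern, using Dice similarity, UPGMA and 1.5% tolerance. Repeat an ApaI failure once from a fresh plug, with a control known to cut. If it fails again while the control and its AscI digest work, keep the isolate, with "ApaI non-typeable" as part of its pulsotype.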